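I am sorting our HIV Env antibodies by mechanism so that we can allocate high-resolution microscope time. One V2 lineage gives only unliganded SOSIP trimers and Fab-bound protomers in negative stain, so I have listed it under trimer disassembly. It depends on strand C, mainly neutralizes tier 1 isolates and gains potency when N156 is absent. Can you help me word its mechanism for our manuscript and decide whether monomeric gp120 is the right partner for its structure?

Bare trimers beside bound protomers can arise without the antibody dismantling anything. In closed Env, adjacent protomers cover parts of V2, so the Fab may simply bind whatever loose protomers the preparation contains. The same surfaces become accessible in the occluded-open trimer, which stays assembled as its protomers rotate outward and keeps V3 beneath V1V2. Your tier 1 bias, strand C dependence and especially the gain without N156 all point that way. Hold off on the disassembly label, and on gp120, which cannot reveal the trimer's state.

First, reconstruct the Fab-protomer classes and align them to closed and occluded-open models. A collision confined to the closed model argues for a more open antigen.

The decisive experiment is to remove the apex-stabilizing glycan with N156Q while preserving N160 and the remaining stabilization. That can turn undetectable complexes into clear classes. Test PGT145 binding before purification, because certain N156 mutants bind it badly and yield more non-native particles. Use a PGT145 column if binding holds, or otherwise consider 2G12 if your Env binds it. Follow either with size exclusion, and establish by EM that the trimers are intact before they meet Fab.

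For a first attempt, leave 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C. Then dilute, fix for five minutes with 0.08% glutaraldehyde, quench with Tris, concentrate and stain. Compare the map against both models, and check that the protomer reconstruction matches its epitope and angle. Include parent plus Fab to isolate the glycan's effect, and mutant alone to look for unprompted opening.

If you see open, intact complexes, give them the microscope time and write that the lineage binds an occluded-open trimer. Do not claim that it captures or induces opening from those structures alone. If you see none, try another strain with the same quality checks. This approach rests on sparse, low-resolution evidence, so failure would not establish disassembly.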